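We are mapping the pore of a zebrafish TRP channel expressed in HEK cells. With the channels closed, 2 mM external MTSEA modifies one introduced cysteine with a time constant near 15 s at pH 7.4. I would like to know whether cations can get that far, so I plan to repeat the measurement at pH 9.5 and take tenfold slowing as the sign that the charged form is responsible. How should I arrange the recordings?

Add a second concentration, because your criterion could wrongly reject the charged form. Millimolar MTSEA can nearly saturate modification, apparently because a slow conformational step limits cysteine exposure. Losing nine tenths of the active species may then only double τ, and extra thiolate helps little. The evidence for this is narrow, so check it at your site.

Record with 2 and 0.1 mM at both pH values. For 2 mM at pH 9.5, provisionally allow 120 to 150 s of exposure, extending any condition that has not plateaued. Interleave reagent-free sweeps for rundown, read inhibition after washout, and include intracellular cysteine.

From each solution's measured pH, calculate the charged fraction as 1/(1 + 10^(pH − 8.5)). Plot τ against 1/C once for charged and once for neutral MTSEA, fitting τ = τmin × (1 + K/C) with a free intercept. The intercept is the shortest attainable time constant, and K is the concentration giving half the maximal rate.

Favor the species that puts all four conditions in order on one rising line. If neither does, investigate hydrolysis, cysteine ionization and pH-dependent gating.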